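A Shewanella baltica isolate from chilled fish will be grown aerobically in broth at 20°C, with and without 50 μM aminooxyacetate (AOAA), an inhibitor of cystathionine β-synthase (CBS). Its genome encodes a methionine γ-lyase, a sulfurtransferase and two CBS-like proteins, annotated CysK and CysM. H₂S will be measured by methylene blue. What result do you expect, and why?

The readout is a balance, and the inhibitor may reach both sides. Weakening an opposing process can raise a signal that was meant to fall. Blocking N-type calcium channels in dendrites, for example, also reduces a potassium current that ends the voltage spike, so more calcium enters overall.

The opposing process here is cysteine synthesis. CysK and CysM consume sulfide using pyridoxal phosphate, which AOAA attacks. If the γ-lyase keeps working, H₂S should rise, and subtraction would give a meaningless negative CBS share.

In the related S. oneidensis, both 50 μM AOAA and cysK deletion raise H₂S, probably by removing the same sink. For this isolate, a rise is only a suspicion. Normalize to density, titrate AOAA because higher doses may inhibit the lyase, and test a cysK deletion with complementation. AOAA should add little in that mutant if CysK is its target.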